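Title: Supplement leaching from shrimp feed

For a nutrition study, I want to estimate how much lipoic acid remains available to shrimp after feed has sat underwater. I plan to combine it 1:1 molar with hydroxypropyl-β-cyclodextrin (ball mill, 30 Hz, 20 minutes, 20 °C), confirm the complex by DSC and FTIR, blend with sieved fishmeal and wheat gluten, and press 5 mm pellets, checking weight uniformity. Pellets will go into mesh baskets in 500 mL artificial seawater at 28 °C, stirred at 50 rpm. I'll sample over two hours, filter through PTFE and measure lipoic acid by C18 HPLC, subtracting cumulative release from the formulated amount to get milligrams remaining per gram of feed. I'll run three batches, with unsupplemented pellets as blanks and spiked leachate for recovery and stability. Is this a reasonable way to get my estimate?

Subtracting release from the formulated amount assumes that every milligram we weighed in is either in the water or still in the pellet as intact lipoic acid. Let's test both halves of that assumption.

The water side looks well covered. Lipoic acid can degrade in light or stick to filters, but spiked leachate checks stability and recovery, while unsupplemented pellets reveal interfering fishmeal peaks. Saturation is unlikely in 500 mL at ordinary supplement levels, since the acid is ionised in seawater. Cyclodextrin may speed leaching, but that is part of what we want to measure.

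The pellet side is less secure. Lipoic acid has a strained disulfide ring that can open and polymerise under heat or mechanical stress. Milling at 30 Hz for 20 minutes supplies repeated impacts, and a nominal 20 °C does not rule out local heating. Cyclodextrin may protect it once complexed, but the acid starts out unprotected. Thiols in gluten and fishmeal offer another route to loss through disulfide exchange, especially once the pellets are wet.

Would our checks notice? Losing the melting peak in DSC fits complexation, but it also fits amorphisation or polymerisation, and FTIR shifts would not establish how much monomer survives. Uniform weight says nothing about chemical content, and leachate spikes never experience the mill. Any polymerised or protein-bound material would be absent from the HPLC peak and so be counted as remaining available. A damaged formulation could then look impressively resistant to leaching.

I would make one change, which is to measure intact lipoic acid in the pellets directly, both before immersion and after soaking. We should use a non-reducing extraction with checked recovery, so that we do not regenerate monomer from bound forms. The soaked pellets then give our estimate, and comparing starting content with released plus retained material reveals other losses. I am unsure how much will be lost, but fairly confident that subtraction alone carries a real risk of overstating what shrimp receive.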